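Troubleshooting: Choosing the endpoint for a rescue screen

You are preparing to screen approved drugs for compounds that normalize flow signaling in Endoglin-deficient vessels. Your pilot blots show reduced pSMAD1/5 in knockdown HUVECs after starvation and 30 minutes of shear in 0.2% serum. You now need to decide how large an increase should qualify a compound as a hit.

Establish the direction of the defect first. Scarce BMP9/10 in the pilot can inflate dependence on Endoglin. Repeat the knockdown and control comparison without starvation in 20% serum, lysing at 30 minutes and 24 hours. In that medium, expect no clear early difference and excess pSMAD1/5 in adapted knockdown cells. Selecting boosters could therefore worsen the defect you hope to correct. Define hits by a return toward control levels in rich medium under sustained flow. The reversal is unconfirmed in vessels, so check it there before making therapeutic claims.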